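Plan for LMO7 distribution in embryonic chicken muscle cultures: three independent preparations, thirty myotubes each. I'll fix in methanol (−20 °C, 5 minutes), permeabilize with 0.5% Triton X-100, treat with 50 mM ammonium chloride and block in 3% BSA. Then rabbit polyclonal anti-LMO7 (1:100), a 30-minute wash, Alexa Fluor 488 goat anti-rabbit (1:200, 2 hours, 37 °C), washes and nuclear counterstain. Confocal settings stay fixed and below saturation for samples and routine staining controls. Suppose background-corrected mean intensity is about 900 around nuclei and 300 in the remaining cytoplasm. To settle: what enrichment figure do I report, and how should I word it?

The background-corrected means give 900/300 = 3, so the question is whether anything besides antibody recognition produces that contrast.

Secondary antibody could stick to dense perinuclear material. To erase the enrichment, however, it would have to contribute about 600 more units there than elsewhere. That is unlikely after BSA blocking and washing, and would be obvious in the routine no-primary control imaged at the same settings. A dim control settles this, although it does not validate the primary antibody itself.

Myotubes can also be thicker around their nuclei, which would inflate a summed projection. Confocal sections lying within the cytoplasm largely remove this effect, so thickness is unlikely to explain a threefold difference.

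The figure to report is therefore about threefold. Calculate the ratio for each myotube, average within each preparation, and give the mean and spread of the three preparation values. Suitable wording is: "In methanol-fixed embryonic chicken myotubes, background-corrected mean LMO7 immunofluorescence was approximately threefold as intense in the perinuclear region as in the remaining cytoplasm (three independent preparations, thirty myotubes each)."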